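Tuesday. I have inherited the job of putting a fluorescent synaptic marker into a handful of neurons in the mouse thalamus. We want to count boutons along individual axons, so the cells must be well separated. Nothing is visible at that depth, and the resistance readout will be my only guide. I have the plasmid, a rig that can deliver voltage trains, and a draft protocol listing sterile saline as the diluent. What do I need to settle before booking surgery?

The diluent matters most, and I am changing it. Saline would let me detect cells all afternoon while possibly labelling none, and I would learn that only at histology. Perhaps sodium harms permeabilised cells, although that explanation is untested.

I will make internal solution with 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, adjusted to pH 7.3 and 290 mOsm. I will add dye and 100 ng/µl plasmid, then filter.

Next I need a stopping rule. Once resistance climbs over consecutive steps to 8–10% above baseline, I stop and release pressure without suction. That contact might not be a neuron, so I listen for 1–2 minutes. Silent cells get single 2–5 ms pulses of 10–200 nA, and I abandon any that never fire. Confirmed neurons get about −12 V, in 1 ms pulses at 50 Hz for one second.

The supporting evidence is narrow and concerns cortex. I will therefore perfuse two mice after 4–7 days and check them before booking more.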